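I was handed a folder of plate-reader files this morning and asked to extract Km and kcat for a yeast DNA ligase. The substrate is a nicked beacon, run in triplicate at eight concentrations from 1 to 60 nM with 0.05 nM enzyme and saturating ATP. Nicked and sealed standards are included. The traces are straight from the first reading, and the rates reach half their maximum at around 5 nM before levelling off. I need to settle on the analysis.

Do I need to discard the top wells? Beacons can respond late at high concentrations, perhaps above roughly 300 nM, and mimic substrate inhibition. That limit is uncertain, but my series ends at 60 nM, with neither a lag nor a downturn, and it already exceeds ten times Km. I have no reason to trim it or run a gel. I'll divide each initial slope by the difference between the sealed and nicked calibration slopes, fit all the points to v = Vmax[S]/(Km + [S]), and report Km and kcat = Vmax/[E].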